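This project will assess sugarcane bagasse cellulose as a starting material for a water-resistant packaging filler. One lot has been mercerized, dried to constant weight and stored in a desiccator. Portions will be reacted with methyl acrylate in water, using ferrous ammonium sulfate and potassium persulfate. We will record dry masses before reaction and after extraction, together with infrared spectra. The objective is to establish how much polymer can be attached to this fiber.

The primary comparison will be between replicate portions reacted immediately and portions first stirred in water for 24 hours at room temperature. Dried fiber may barely react, probably because its pores have closed, so using it straight from storage could badly understate its capacity. The soak that bagasse needs is unknown. We will extend it until grafting stops rising and report that plateau.

All runs will use 0.5 g in 100 mL, retaining any soak water, in air under a condenser in a hood. Equimolar iron and persulfate, provisionally a few millimolar, will be stirred in for 10–15 minutes at 40 °C. Slow addition of distilled monomer to 0.24 mol/L will precede two hours at 55–65 °C.

The outcome will be 100 × (final dry mass − initial dry mass) / initial dry mass, after water washing and 72 hours of acetone Soxhlet extraction. We will require a stable mass on re-extraction and growth of the 1735 cm⁻¹ band relative to the mercerized fiber.

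Persistently low values will prompt checks of temperature, persulfate and duration. Nitrogen will come last, since little benefit is expected in this apparatus.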